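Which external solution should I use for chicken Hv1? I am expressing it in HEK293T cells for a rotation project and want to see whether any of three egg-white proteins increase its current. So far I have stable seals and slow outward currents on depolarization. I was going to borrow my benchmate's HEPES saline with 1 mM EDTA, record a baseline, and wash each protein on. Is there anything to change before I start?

Leave out the EDTA. In these cells a chelator alone can shift Hv1 activation by about −40 mV, so a real activator may add nothing. Screen without chelator or added divalent ions. Masking may differ for the chicken channel, so compare plain saline, protein, chelator and both at identical pH. A response that vanishes in EDTA could mean either zinc removal or saturated gating. Distinguish them with a mutant that binds zinc weakly, where a direct activator should still work, and confirm association by FRET against an unrelated control protein.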